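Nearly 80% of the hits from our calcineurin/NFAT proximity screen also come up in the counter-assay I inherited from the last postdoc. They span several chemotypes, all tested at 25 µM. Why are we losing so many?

Most of them may really be artefacts. True protein interaction inhibitors are rare, so losing 80% at 25 µM is quite plausible. Quenchers, aggregators and compounds that disrupt tag capture span many chemotypes, as do singlet oxygen scavengers if this is an Alpha assay.

Before discarding them, though, check what is in that inherited assay. If it puts both tags on calcineurin or NFAT, real binders could score even without the partner. In that case, keep the hits until you have run a tag-only control, such as His-GST, at the same concentration with the same detection reagents. The assay could also be oversensitive, so match its starting signal, buffer, DMSO and incubation time to the primary, and reset its cutoff from your own controls.

The quickest check is to plot primary against counter inhibition using your existing data. Points along the diagonal suggest shared interference provided the counter contains neither partner, while strong primary hits that barely cross the counter cutoff deserve rescuing. Then run untagged PVIVIT peptide in both. Assuming your assay measures PxIxIT docking, it should inhibit the primary and spare a tag-only control.

Next, titrate the survivors and a few compounds from each rejected chemotype in each assay, with about 0.01% detergent to limit aggregation. Keep those roughly tenfold more potent in the primary than in the tag-only control. Any of these that also inhibit a dual-tagged partner may be binding or merely denaturing it, so test direct binding to the untagged protein. If the primary and tag-only curves overlap and the controls behave, move on with your remaining 20%, confirming them by fluorescence polarisation or SPR.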